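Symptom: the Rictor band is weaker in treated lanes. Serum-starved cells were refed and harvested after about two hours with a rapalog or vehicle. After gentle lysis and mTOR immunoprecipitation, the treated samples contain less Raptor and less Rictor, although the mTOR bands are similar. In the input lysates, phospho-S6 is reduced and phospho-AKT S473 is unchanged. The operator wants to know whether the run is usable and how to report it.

The telling detail is that the drug works by recruiting FKBP12. Such inhibitors can reduce recovery of both Raptor and Rictor at doses that leave AKT phosphorylation intact. The familiar rule that rapalogs spare mTORC2 for about a day describes signaling, which depends on kinase activity, phosphatases and feedback. It does not predict which associations survive extraction. This pattern is therefore no reason to discard the run.

Confirm it as follows.

1. Prepare starved, refed vehicle and refed drug samples. Refeeding alone can raise Rictor recovery by roughly a third. A drug value near the starved level suggests a blocked increase, while a value below it suggests loss of existing association.

2. Starve for twelve hours, add drug for the last hour, and keep it present through one hour of refeeding. Harvesting at the five-minute AKT peak can miss slower changes in the complexes.

3. Measure mTOR and both partners in the precipitates, and both phosphoproteins in the same lysates. Calculate relative recovery as (partner/precipitated mTOR) with drug, divided by that ratio with vehicle. Never normalize to Rictor, because its decline would conceal Raptor loss.

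4. Collect about four or more matched biological replicates. One blot can easily miss a change of a fifth or a quarter.

5. Verify the decrease by precipitating Rictor and probing for mTOR. Use denaturing blots to help exclude epitope masking if the original detection was native.

6. Include an ATP-competitive inhibitor, such as sapanisertib, at the lowest dose that suppresses substrate phosphorylation. If phospho-AKT falls while the partners remain, kinase inhibition alone does not explain the rapalog effect.

Report reduced recoverable mTOR-Rictor association with preserved AKT phosphorylation. Do not infer disassembly in living cells, since weakened complexes may separate during lysis. The mechanism is unresolved and the detailed evidence is limited to one cell line and detergent, so repeat these checks when cells, buffer or feeding conditions change.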